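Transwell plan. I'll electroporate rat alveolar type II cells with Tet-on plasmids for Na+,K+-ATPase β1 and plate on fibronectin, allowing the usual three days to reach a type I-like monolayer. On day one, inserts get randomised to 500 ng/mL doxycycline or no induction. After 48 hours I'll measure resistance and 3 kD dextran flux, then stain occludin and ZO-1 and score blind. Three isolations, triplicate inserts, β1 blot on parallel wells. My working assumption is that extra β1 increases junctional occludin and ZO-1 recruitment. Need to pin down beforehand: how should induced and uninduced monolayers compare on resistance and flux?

I'll follow a cell through this. It is isolated, electroporated and plated, then spends a day resealing and attaching. Doxycycline arrives as it spreads, and extra β1 accumulates over the following hours while junctions assemble. At measurement it has had three days in culture, so it should be type I-like, with the plasmid still present because these cells divide little. Both groups share the same early injury, and the parallel blot checks induction.

I wonder whether the cell responds to doxycycline itself. It can inhibit metalloproteinases and mitochondrial translation, but substantial effects generally need higher concentrations than this roughly 1 µM dose. I doubt it would rival a real junctional change, and empty-vector inserts with doxycycline would confirm that.

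Extra β1 could also increase pumping and transcellular ion movement. To reverse the resistance result, the added membrane conductance would have to outweigh the reduced paracellular conductance. In a young monolayer I expect the junctional route to matter more, and dextran gives me a check that is largely independent of ion channels.

Finally, the cell cools and loses carbon dioxide when the plate comes out. That shifts resistance within minutes, but with equal equilibration and alternating readings it should affect both groups alike. Fixation comes afterwards, so it can't disturb either barrier measurement.

If the working assumption holds, I expect induced monolayers to have higher resistance and lower 3 kD dextran flux than uninduced ones, alongside stronger, more continuous junctional occludin and ZO-1. I wouldn't predict a fold change or expect the two measures to move in proportion, since ions and dextran use partly different routes and untransfected cells will dilute the effect. I'd compare blank-subtracted resistance in Ω·cm² and apparent dextran permeability within each isolation.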